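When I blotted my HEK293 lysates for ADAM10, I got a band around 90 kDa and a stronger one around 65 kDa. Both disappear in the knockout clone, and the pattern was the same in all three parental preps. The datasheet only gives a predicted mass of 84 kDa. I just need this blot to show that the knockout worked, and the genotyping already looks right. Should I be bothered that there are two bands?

No, two bands are what you expect for ADAM10. The one around 90 kDa is the precursor, which runs above the predicted mass because it is glycosylated. The stronger 65 kDa band is the mature enzyme after removal of its prodomain.

Losing both in the clone shows that both are ADAM10 and, together with your genotyping, is good evidence that the knockout worked. For the figure, show parental and knockout lanes on the same blot with a loading control, keep both bands in the crop, and label them as pro and mature ADAM10.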